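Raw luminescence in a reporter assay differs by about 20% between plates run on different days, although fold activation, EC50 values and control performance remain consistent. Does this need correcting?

No, this doesn't need correcting. A 20% difference in raw luminescence between days is normal, and consistent fold activation, EC50 values and controls show that the assay is working. Light units are arbitrary, and small differences in cell number, reagent age, temperature or read timing scale the whole plate together, so they cancel in the ratio.

Keep normalising each plate to its own vehicle wells, after subtracting background if it's appreciable. To compare efficacy across runs, you can also express responses as a percentage of the positive control on the same plate. Pool those normalised values rather than raw counts, treat each day as one independent experiment, and average EC50 values on the log scale.

It's useful to log the raw vehicle and positive control means with each run, along with passage number and reagent lot, because this makes gradual drift easy to spot. I'd only investigate if the signal fell steadily over successive runs, approached background or detector saturation, or came with shrinking fold activation or noisier replicates. Otherwise, carry on and use the data you have.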